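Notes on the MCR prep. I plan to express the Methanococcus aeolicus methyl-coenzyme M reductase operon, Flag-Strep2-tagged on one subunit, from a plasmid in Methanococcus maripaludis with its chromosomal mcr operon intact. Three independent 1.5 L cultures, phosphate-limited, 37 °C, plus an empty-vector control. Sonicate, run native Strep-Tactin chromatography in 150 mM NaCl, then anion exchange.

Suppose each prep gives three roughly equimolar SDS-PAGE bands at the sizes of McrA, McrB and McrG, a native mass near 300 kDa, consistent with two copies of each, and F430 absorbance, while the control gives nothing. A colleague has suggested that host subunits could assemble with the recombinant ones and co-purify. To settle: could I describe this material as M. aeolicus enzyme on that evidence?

The tag identifies only the subunit that carries it, so the question is what that subunit assembles with. Your host needs its own MCR to grow and makes it abundantly. These are close relatives, and their subunit interfaces should be well conserved. Assembly from a shared transcript could favour matched partners, but with two copies of each subunit, even a correctly matched recombinant half could pair with a host half. One tag would recover the whole complex, so I would expect an appreciable hybrid population.

None of your measurements would reveal it. The homologous subunits are similar in size, and hybrids would have the same stoichiometry, a mass near 300 kDa and F430. Anion exchange might not resolve them. The empty-vector control shows that host MCR doesn't bind the resin alone, but it lacks the tagged partner that would carry it there.

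So no, your colleague is probably right. Call it tagged recombinant MCR purified from M. maripaludis, likely including hybrids. Run LC-MS/MS on all three bands, quantifying species-specific peptides, and look for an untagged host counterpart of the tagged subunit. If host content is substantial, you will need to separate the hybrids or replace the chromosomal operon, provided the M. aeolicus enzyme supports growth.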